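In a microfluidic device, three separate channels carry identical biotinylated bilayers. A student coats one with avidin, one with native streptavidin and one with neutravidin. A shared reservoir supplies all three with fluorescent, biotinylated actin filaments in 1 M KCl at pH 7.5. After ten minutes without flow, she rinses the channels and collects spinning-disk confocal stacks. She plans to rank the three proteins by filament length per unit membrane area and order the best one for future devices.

Coverage data like these arise from two successive events: a filament approaches the membrane, and its biotins enter the linker's pockets. Charge and salt influence the first event, however strong the eventual bond.

**1. Will the shared buffer give a general ranking of the linkers?**

No, it ranks them only at 1 M KCl. Avidin will probably look poor because salt screens the positive charge with which it attracts negative actin. Native streptavidin is negative, so the same screening helps it. She should supply avidin with 50 mM KCl, native streptavidin with 0.5–1 M, and neutravidin with either 50 mM or 1 M.

**2. How should she load and inspect the channels?**

She should give each channel its own reservoir. Suitable starting materials are bilayers with 0.1 mol% biotin-PEG lipid and phalloidin-stabilised filaments biotinylated on one subunit in six. After saturating with linker and flushing, she should introduce 10–100 nM actin gently, handling it with cut tips. Keeping it dilute limits tangles. She should pause about ten minutes per filling, refill until coverage is steady (usually two to five fillings), and rinse with five to ten channel volumes at the loading salt.

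Attached filaments lie still in the membrane plane. Dots may mark single anchors, which she can check by comparing TIRF with widefield if her stacks are ambiguous. Filaments hovering over empty membrane call for lower salt on avidin or higher salt on streptavidin. Over a packed membrane, they signal saturation.

**3. Does the fullest channel have the most biotin-mediated attachment?**

It may not, because avidin at low salt can also hold filaments electrostatically. Each condition needs a biotin-blocked twin, and heavy binding there favours switching to neutravidin. She must also confirm retention in imaging buffer. The recommended pairings are largely qualitative and their specificity is unproven, so these checks should guide her purchase.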